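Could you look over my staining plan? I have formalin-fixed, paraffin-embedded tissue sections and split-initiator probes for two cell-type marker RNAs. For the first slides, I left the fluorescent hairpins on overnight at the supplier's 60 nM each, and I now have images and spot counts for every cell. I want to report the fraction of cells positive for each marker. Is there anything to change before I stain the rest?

Spots in hybridization chain reaction images do not all represent RNA. Overnight, excess hairpins probably stick to tissue or polymerize untriggered, which can inflate your positive fractions. Stopping early would dim real spots against the autofluorescence, so keep the overnight incubation and try 6 nM of each hairpin. That figure rests on one laboratory's experience, so compare 6, 20 and 60 nM on adjacent sections, each with a no-probe control to measure false spots. Stain the rest at the lowest concentration that preserves detection in known positive cells.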